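A yeast geneticist would naturally expect the two most active Cas9 guides to make the best pair. When nicks flanking a gene array are used to multiply its repeats, however, a strong guide often does better with a weaker partner. Breaks arriving at both ends together may prevent useful repair.

Likewise, a chemist attaching a small antibody fragment to liposomes may reduce it vigorously to free one sulfur atom for coupling. That probably opens an internal disulfide too, so coupling looks excellent while less of the singly anchored product forms. In both fields, a poor result under forceful conditions says little about gentler ones.

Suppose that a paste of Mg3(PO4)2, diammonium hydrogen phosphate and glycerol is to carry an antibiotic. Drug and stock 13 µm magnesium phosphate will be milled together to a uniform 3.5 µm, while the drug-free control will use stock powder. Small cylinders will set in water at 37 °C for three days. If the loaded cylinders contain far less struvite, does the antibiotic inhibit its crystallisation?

One group receives much more processing than the other. It is easy to suppose that this could only help, but added drive can steer material down an unwanted route. Milling here resembles the vigorous reduction: plenty still reacts, yet the product changes. The loaded cylinders could lose struvite with an entirely innocent drug.

The particular route has to be learned from the cement. In water-free glycerol pastes, fine powder converts no better than coarse and forms mainly dittmarite, which binds one water to struvite's six. Restricted water access probably outweighs the added surface, even in small cylinders. Blend the antibiotic into 13 µm powder without further milling. If injection needs easing, give both groups the same one-quarter share of separately milled fines. Then compare struvite and dittmarite by Rietveld refinement at three and seven days.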